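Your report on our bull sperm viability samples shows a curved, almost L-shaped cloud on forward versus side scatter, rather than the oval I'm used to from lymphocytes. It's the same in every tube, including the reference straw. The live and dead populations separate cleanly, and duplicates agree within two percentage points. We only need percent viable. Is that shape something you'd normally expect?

Yes, that shape is normal for bull sperm. Their heads are flat paddles, so the light they scatter depends on whether they pass the laser face on, edge on or somewhere between. That spreads a single population into a curve or L, whereas nearly spherical lymphocytes look alike from every angle and form an oval.

With the same pattern in the reference straw, clean separation of live and dead cells, and duplicates within two points, you can use the percent viable as reported. Nothing needs repeating.

If you ever regate the files yourself, include both arms of the cloud, since a tight lymphocyte-style oval would discard real sperm and could bias the percentage.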